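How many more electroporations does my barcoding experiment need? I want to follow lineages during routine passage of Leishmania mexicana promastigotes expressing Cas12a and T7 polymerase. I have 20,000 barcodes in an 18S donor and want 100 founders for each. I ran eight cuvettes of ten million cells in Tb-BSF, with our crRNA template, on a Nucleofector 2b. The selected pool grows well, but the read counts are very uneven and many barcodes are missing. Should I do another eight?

Such counts arise when each barcode starts from only a few integrations, because regrowth restores cell numbers without restoring diversity. Even with Cas12a cutting, Tb-BSF gives roughly one transfectant per 1,400–2,000 cells, so you probably have about 50,000 founders. You need two million, and eight more cuvettes will barely help.

Keep the cutting and switch to the Lonza Basic Parasite Nucleofector kit, which adds about 20-fold on the same machine. Wash 10⁸ cells in Tb-BSF and resuspend them in 100 µL of kit reagent. Add 20 µL of heat-sterilized DNA containing 10 µg each of linearized donor and crRNA template. Pulse once with X-001 in the kit's cuvette, recover in 20–50 mL, and select after six hours.

Cuvettes needed equal barcodes × coverage ÷ (cells per cuvette × efficiency). At 1% you need two, so order four. The kit's advantage rests on limited evidence, so check a pilot by limiting dilution before appreciable growth. Efficiency is −ln(fraction of empty wells) divided by input cells per well.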